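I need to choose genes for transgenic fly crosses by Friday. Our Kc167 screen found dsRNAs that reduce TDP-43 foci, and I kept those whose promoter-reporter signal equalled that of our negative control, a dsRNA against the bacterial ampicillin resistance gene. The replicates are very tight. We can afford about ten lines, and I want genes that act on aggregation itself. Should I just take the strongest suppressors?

Check your control before ordering. One chance match to a fly transcript could make it lower expression, so genes matching it would be lowering expression too, however tight the replicates. Compare its per-cell reporter intensity with untreated cells and an unrelated control dsRNA, identically induced, in independent runs. If all agree, choose your strongest suppressors. If both dsRNAs are equally low, keep a dose-matched baseline. If only yours is low, provisionally multiply each hit's ratio by the control-to-untreated ratio, then retest expression and foci against a validated control, even if Friday slips.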